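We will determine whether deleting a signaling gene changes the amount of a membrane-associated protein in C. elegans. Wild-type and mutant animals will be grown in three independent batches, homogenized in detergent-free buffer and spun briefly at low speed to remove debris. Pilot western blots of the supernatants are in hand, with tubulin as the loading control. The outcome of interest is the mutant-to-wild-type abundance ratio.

The primary measurement will come from uncleared samples. Even a 1,000 rpm spin can pellet a large, genotype-dependent share of such a protein, enough to mimic a twofold loss. Replication and tubulin normalization would leave that bias intact.

For each batch, we will boil about 100 adults in 60 µl of SDS lysis and sample buffer and load about 25 worms' worth per lane.

We will analyze the debris spin as a fractionation. Matched animals will be homogenized comparably, an input aliquot saved, and the remainder spun immediately at a recorded g-force. Each pellet will be resuspended to its supernatant's volume. Both fractions will be boiled in sample buffer and loaded by equal volume, because equal protein masses would distort their proportions. After confirming that pellet (P) plus supernatant (S) approximates the input, we will calculate p = P/(P + S).

A lower total will be reported as reduced abundance, and an altered p as redistribution. Both may occur. Transcription and degradation will be investigated only if the total changes.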